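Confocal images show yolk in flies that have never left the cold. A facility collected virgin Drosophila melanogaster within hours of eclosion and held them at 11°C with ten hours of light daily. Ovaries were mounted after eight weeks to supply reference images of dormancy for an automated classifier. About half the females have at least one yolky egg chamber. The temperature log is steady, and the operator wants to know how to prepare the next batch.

**Likely cause.** The flies were imaged after their deepest arrest. Under these conditions, expect yolk in roughly half of females at 1–2 weeks, in the fewest near three weeks, and in about half again by 6–9 weeks. Arrest weakens without rewarming, so a longer wait is unlikely to help.

**Remedy.** Image a new cohort at 0, 1, 2, 3, 4, 6 and 9 weeks, using at least four independent vials of about ten females each time. Call a female positive if any chamber has reached stage 8, and note the most advanced stage and any degeneration. Collect reference images at the week with the fewest positives, labeling each by its observed stage. If only one session is available, book week three.

**Checks.** Newly eclosed females should lack yolk, while all females kept for a week at 25°C should have it. A group rewarmed at three weeks should produce some mature eggs within a week. The expected timing rests on limited evidence, so locate the minimum again whenever the strain changes.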